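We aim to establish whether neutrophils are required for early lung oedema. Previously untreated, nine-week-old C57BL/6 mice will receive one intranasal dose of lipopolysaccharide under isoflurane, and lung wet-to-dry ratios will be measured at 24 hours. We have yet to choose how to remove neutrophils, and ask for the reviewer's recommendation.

The standard method picks its victims by one surface protein, so I considered whether another population might share it. Unexamined groups can satisfy an accepted identity test, just as some Listeria strains give another serotype's PCR bands and inflate its count. In type 2-inflamed lungs, many eosinophils can display Ly6G and are probably removed directly by anti-Ly6G, so their effects may be laid at the neutrophils' door.

That confusion needs a substantial eosinophil population. Your mice have had no allergic sensitisation, and a day after lipopolysaccharide the infiltrate is overwhelmingly neutrophilic, with eosinophils scarce. The usual approach therefore suits you. Give anti-Ly6G clone 1A8, which spares monocytes, a day before challenge, with an isotype group alongside. Confirm neutrophil loss on lavage cytospins from companion mice, and read reduced oedema as evidence of a neutrophil contribution.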